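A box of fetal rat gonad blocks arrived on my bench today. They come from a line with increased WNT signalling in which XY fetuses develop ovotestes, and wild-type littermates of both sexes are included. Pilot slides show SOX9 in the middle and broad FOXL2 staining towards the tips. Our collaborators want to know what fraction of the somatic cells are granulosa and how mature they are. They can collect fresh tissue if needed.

Those tips make me cautious. In XY Znrf3 mutant mice, supporting-like cells (SLCs) grow in number, turn on Foxl2 and seem to extend from the rete into the poles. If rats do the same, FOXL2 without SOX9 will exaggerate the granulosa count even with the rete and interstitium removed. I am extrapolating from one mouse mutant, so I must check where PAX8 lies in these animals.

First I'll stain FOXL2, PAX8 and SOX9 together, using NR5A1 to delineate the soma. Mesonephric tubules will show whether the PAX8 antibody works in rat. Above all, I must take the threshold from negative-control background, or I'll miss the Foxl2-rich SLCs, whose Pax8 is faintest.

I'll keep separate records for the two tips, the centre and the mesonephric border. Each FOXL2 nucleus will be a possible SLC if it has PAX8, mixed if it has SOX9 without PAX8, and a granulosa candidate if it has neither.

My figure will be 100 × candidates / gonadal somatic cells, accompanied by the same calculation for all FOXL2-positive, SOX9-negative cells. I mustn't present these as limits, because other cells can express Pax8, and precursors or dim SLCs can pass as candidates. Adjacent sections will get Sox9/Fst, since the rarity of SOX9 and FOXL2 proteins in one cell can hide mixed identity.

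With an unvalidated stain and no definitive marker, all that is preliminary. I'll ask for fresh gonads, run single-cell RNA sequencing on each, and cluster them with stage- and strain-matched XX and XY controls to count granulosa cells, SLCs and precursors.

For maturity, I'll order genes by ROC area for wild-type granulosa against other XX cells, then feed them one by one into a generalised linear model. I'll keep those that help cross-validated performance until it levels off, probably at 25–50 genes. A Sertoli model from XY cells follows. I'll plot both scores for every supporting cell, coloured by cluster because SLCs can earn high granulosa scores. Control testes should show almost no mixed cells at the equivalent of mouse E14.5.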